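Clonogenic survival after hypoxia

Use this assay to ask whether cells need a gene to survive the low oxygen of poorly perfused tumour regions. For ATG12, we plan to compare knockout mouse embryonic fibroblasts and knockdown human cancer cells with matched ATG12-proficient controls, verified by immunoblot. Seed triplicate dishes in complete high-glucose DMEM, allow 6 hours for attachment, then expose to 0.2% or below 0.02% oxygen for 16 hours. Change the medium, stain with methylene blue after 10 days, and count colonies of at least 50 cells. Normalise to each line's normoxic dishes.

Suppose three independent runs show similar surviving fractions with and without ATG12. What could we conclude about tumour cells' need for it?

If this experiment wrongly declared ATG12 dispensable, the immunoblots and normoxic dishes could all still look correct. They verify protein loss and plating efficiency, but cannot show whether the dish reproduces the stress of a poorly perfused tumour.

That points back to the medium. Poor perfusion restricts nutrients as well as oxygen. High-glucose DMEM supplies 25 mM glucose and typically 2 to 4 mM glutamine, whereas blood carries roughly 5 mM and 0.6 mM, and starved tumour regions can fall below 1 mM glucose. A few hundred or thousand cells will barely deplete several millilitres in 16 hours. They can therefore sustain ATP by glycolysis and import abundant amino acids, with little need for the recycling that ATG12-dependent autophagy provides. Mitochondrial clearance could still matter, but a major reason for needing the gene has been removed, so masking is quite likely.

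Residual protein could also preserve autophagy in the knockdown cells. That would not explain the knockout result, although fibroblasts cannot settle the matter for cancer cells.

The supported conclusion is only that ATG12 is not detectably required to survive 16 hours of hypoxia in nutrient-rich medium. Tumour cells may well still need it where oxygen and nutrients are scarce together. The assay should be repeated at roughly 0.5 to 1 mM glucose, with and without glutamine restriction, using dialysed serum and normoxic controls in each medium before returning to complete medium. A deficit reversed by restoring ATG12 would establish that conditional need, and hypoxia-marked xenografts would test it in tumours.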